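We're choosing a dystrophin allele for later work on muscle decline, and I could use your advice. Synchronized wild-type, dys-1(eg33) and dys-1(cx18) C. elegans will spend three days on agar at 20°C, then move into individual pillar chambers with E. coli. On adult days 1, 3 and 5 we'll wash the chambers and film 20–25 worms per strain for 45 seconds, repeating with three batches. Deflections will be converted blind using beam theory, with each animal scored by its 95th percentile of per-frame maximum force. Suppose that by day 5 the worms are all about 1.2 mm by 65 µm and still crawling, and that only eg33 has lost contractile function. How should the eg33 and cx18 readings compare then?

Let's start in the muscle and follow the force outward. Contraction bends the body, and some of that effort goes into deforming the worm itself and sliding through liquid, while the rest reaches the pillars. How much reaches them depends on fit, because a thicker worm is squeezed more tightly and pushes harder. A thin mutant could therefore look weak with normal muscle. We would need a consistent diameter difference between strains for that, and with all three at about 65 µm by 1.2 mm, we don't have one.

Next, the worm has to use the strength it has. Dystrophin mutants can be hyperactive and bend their heads excessively, so could gait hide weakness in eg33 or create it in cx18? It would have to change the hardest pushes substantially. These animals are all still crawling through the same obstacles, and 45 seconds should capture many strong contacts. Gait may move the readings a little, but it is unlikely to erase a real contractile deficit.

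Then the push becomes a deflection, and the deflection becomes a force. Errors in pillar stiffness or assumed contact height affect the absolute value, but with matching chambers and body sizes they scale the strains alike. We keep the most deflected pillar in each frame and take the 95th percentile, leaving behind the gentle contacts, the pauses and the most extreme tracking spikes. What survives is a reasonable measure of near-maximal voluntary force, which should fall when muscle weakens.

So on day 5 we should see eg33 reading clearly below cx18, with cx18 close to wild type. We can't predict the size of the gap from these facts, but we can reasonably attribute it to muscle function. That makes eg33 the allele to choose for studying decline, with the day 1 and day 3 readings showing when the weakness emerges.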